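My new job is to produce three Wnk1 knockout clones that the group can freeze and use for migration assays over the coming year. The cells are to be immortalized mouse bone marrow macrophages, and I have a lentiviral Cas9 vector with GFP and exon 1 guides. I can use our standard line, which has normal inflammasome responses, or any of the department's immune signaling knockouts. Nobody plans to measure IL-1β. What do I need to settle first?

I should start from a line that lacks NLRP3, ASC or caspase-1. That choice matters more than the number of plates I fill. The standard line looks like the cleanest background, but with its inflammasome intact, editing and cloning won't give me Wnk1 nulls. Weeks of feeding colonies could leave me with nothing better than heterozygotes.

In a deficient parent, the ordinary procedure works and about one clone in five is null. I need three, so I'll screen 36, which should give around seven and leave room for losses.

After transduction I'll sort on GFP, seed single cells, and sequence the clones. Then I'll check candidates for WNK1 protein, using a 4–20% gradient gel and a 16-hour transfer at 20 V and 4 °C. I'll bank control-guide clones from the same parent alongside them.

The price is that none of these cells will have a working NLRP3 inflammasome. That is acceptable for our migration work, and I'll put it in the freezer record. Today I'll request the department's Nlrp3 knockout.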